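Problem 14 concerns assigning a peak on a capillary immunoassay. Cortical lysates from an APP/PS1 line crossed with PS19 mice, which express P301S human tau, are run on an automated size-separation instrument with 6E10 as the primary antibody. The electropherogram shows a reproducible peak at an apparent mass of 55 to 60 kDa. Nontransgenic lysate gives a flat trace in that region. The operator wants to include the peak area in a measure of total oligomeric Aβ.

The peak may depend on the tau transgene, which the nontransgenic control also lacks. On conventional blots, PS19 brain can give a 6E10 band near 55 kDa despite having no human APP. Cross-reaction with tau is unconfirmed, and the evidence does not extend to capillaries, but changing the instrument does not remove the need to check.

1. Run cortex from PS19-only littermates, matched for age and extraction. Include APP/PS1-only lysate, nontransgenic lysate and synthetic Aβ.
2. Run each lysate without primary antibody to detect IgG heavy chain.
3. Measure total human tau in parallel capillaries. Compare peak positions directly, since apparent masses can differ from those on gels. Trust a flat PS19-only trace only if that lysate has at least as much tau as the samples.

If PS19-only lysate gives a primary-dependent peak at the tau position, exclude the corresponding sample peak until it is identified. The entire area could be unrelated to Aβ. Do not subtract the control area, because tau levels may differ. Follow up with tau versus mock immunodepletion and Aβ end-specific antibodies.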